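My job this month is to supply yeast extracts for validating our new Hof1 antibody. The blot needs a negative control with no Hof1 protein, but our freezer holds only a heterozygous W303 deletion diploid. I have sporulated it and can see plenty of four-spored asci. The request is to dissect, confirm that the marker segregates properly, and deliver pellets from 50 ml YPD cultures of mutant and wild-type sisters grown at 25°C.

I need living mutants before I can make extracts, and the cool incubator alone will not provide them. At 25°C, this background's hof1Δ spores fail on YPD, though most will grow on synthetic glucose medium. Our usual rich plates are the harsher choice here.

For a litre of plates I will use 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and a complete supplement mix, checking the label for adenine, uracil, leucine, histidine and tryptophan. I will dissect onto those and budget four to seven days at 25°C. When I score the marker, also on synthetic plates, mutants divided by wild types should come to roughly one.

The 50 ml cultures have to change as well. Even established mutants grow extremely slowly in YPD, so I will grow starters and harvest cultures in synthetic complete at 25°C. The wild type gets the same medium to keep the lanes comparable.

Before scaling up, I will freeze several independent small segregants from synthetic cultures. Any surprisingly robust mutant could be adapted or suppressed.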